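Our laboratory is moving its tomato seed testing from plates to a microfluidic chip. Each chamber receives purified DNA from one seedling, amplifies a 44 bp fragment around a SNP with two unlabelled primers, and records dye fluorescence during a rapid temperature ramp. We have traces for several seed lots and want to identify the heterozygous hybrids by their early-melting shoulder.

Requiring a strong shoulder could reject true hybrids on any instrument. Suppose a primer mismatch, even a 5' one, delays one chromosome's first copying. Later copies carry the primer's sequence and amplify equally, preserving the deficit. If the matched allele's share is p, random pairing yields 2p(1-p) heteroduplexes: 50% when balanced, but 18% at 90:10. The trace therefore approaches that allele's homozygote.

This is theory with little direct evidence, so investigate whenever heterozygote shapes reproducibly differ. Sequence both binding sites using flanking primers, and replace the assay if either varies.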